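Measuring tools can interfere with living material, and every sample then carries the interference. The fluorescent tag Utrophin-GFP, used to follow fat cells crawling through fly pupae, slows them down, probably by making their actin too stable. LifeAct-GFP is preferred there because it has no detectable effect on speed.

Pushing harder can make matters worse. SiR-actin can deform live HeLa cells, probably by gripping their filaments tightly, and adding verapamil to improve the staining can increase the damage. In both cases the way forward is a gentler probe.

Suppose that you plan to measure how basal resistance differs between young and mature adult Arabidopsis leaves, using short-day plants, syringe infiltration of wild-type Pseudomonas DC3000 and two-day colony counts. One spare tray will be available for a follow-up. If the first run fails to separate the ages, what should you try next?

The strain occupies the place of the tag or stain, and a heavier inoculum would just supply more of it. Its coronatine probably suppresses salicylic acid defences, so leaves that differ can appear alike. A coronatine-deficient mutant can grow more in young leaves when the wild type shows no gap. Experience differs between labs, so check before declaring resistance equal. Unlike a troublesome dye, the original strain stays in the experiment, because the contrast is your evidence of masking.

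1. Obtain an existing coronatine-deficient mutant and its parent.
2. Choose still-dividing and full-sized, non-senescent leaves on the same plants.
3. Infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂, and confirm matching day-zero counts.
4. At 48 hours, collect eight four-disc samples per age and strain.
5. Test the age × strain interaction, and confirm it in two further experiments.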